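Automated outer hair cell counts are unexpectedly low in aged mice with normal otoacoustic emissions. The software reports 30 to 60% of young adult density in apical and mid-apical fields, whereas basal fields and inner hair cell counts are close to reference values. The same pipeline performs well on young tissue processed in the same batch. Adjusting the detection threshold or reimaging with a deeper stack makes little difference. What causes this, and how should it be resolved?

The likeliest explanation is that the cells really are missing. Aging mice, including CBA/CaJ, commonly lose apical outer hair cells while retaining their inner hair cells. Routine DPOAEs, usually measured from about 8 kHz upward, say little about the apical fifth of the cochlea, and can stay nearly normal even with half or more of the cells gone at the matching place. Why is unsettled: the survivors may suffice, or healthier basal cells may contribute. Good results in young tissue and the aged base, with little effect of threshold or stack depth, also favor real loss.

To settle it, have someone blind to age and software output count a few apical fields from three or four mice per age group, using the raw stacks. Check myosin VIIa or prestin against nuclei and phalloidin at the reticular lamina. A lost cell leaves a supporting cell scar, with no cuticular plate or outer hair cell nucleus beneath it. If manual and automated counts agree within about 5 to 10% and the gaps are scarred, accept the result.

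If intact cells are being missed, the next most likely cause is a detector tuned to young tissue. Disordered rows, altered cell shape and lipofuscin can defeat it at any threshold. Overlay the detections to see what it skips, then retrain on annotated aged apices, or detect cuticular plates in a thin projection. Manual counting is a practical fallback.

Dissection damage is the third possibility, and shows as torn edges or whole missing strips without scars. Exclude those stretches from both the count and the measured length, and decalcify older ears longer if they resist dissection.

Finally, measure each cochlea's length and convert field positions to frequency with a mouse place-frequency map, which may fit your strain imperfectly. Report cells per 100 micrometers, and compare them with emissions at the matching f2. If substantial loss extends into the tested range, examine DPOAE thresholds or growth functions in 5 dB steps, because responses to loud primaries can look normal despite a real deficit. Even if these are normal too, keep the verified counts and report survival and emissions as separate results.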